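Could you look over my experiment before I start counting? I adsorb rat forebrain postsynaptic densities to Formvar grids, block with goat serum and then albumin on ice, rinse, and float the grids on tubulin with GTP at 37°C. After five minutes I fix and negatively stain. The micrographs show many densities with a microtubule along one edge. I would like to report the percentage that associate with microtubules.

All your blocking happens on ice, but your assay runs at 37°C. Cold-blocked Formvar can still hold microtubules when warm, so some may touch densities by chance. Treat your current images as potentially inflated and repeat the experiment.

After the cold blocks and rinse, block again for 15 minutes at 37°C with 10% normal goat serum in Tris-buffered saline. Include protease inhibitor cocktail at 1:100 in both serum blocks. Rinse briefly, float on cold tubulin with GTP, and warm in a humid chamber for five minutes before fixing. Warming may expose fresh sites on the film, which plain warm buffer would leave uncovered.

That explanation is unproven and the evidence is mostly qualitative, so check sample-free grids first. Count microtubules in random fields with no block, cold blocks only, and blocks at both temperatures. The first confirms polymerization. The last should be nearly bare; otherwise, lengthen the warm block.

Then report your contact percentage alongside that of similarly sized, identically blocked latex beads. An excess over the beads supports association.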